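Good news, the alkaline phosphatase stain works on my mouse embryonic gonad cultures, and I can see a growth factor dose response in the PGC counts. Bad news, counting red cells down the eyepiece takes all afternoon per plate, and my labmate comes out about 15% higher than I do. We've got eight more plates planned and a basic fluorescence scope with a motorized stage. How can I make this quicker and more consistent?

Let the motorized stage scan the plates, then count automatically in Fiji or CellProfiler. If your red substrate is Fast Red or Vector Red, it fluoresces through a TRITC or Texas Red filter, so your existing plates may already be suitable.

- Tile whole wells at 10× with 10% overlap, since PGCs settle unevenly. Keep exposure and stain development time constant, and avoid saturation.
- Stitch, subtract background, apply one threshold, then run Watershed and Analyze Particles. Set size limits from about 50 convincing PGCs and save the steps as a macro.
- With your labmate, independently mark the same ten images and review the disagreements. Your 15% gap probably comes from faint cells, fragments or clumps, so agree on rules for each.
- Validate the macro against blinded consensus counts at low and high doses before locking the settings. Clumping at high doses can cause undercounting and flatten your curve, so record stained area too.

If fluorescence is weak, use brightfield scans and train a classifier in ilastik or QuPath. If clumps defeat both, have one blinded person count a fixed grid of fields with Cell Counter.

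Scan soon after staining and keep the wells in PBS, because Fast Red dissolves in alcohol. Rescan your earlier plates too, so all the counts share one method.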